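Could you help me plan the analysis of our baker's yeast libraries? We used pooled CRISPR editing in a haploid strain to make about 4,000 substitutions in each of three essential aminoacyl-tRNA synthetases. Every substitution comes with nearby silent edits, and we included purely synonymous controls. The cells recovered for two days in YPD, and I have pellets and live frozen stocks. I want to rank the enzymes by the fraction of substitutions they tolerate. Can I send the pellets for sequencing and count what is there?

Sequence the pellets, but base the ranking on cells grown for about 15 more generations. A cell with a ruined synthetase gene can outlast recovery, probably by using enzyme made before editing. Such cells disappear at different rates for different genes, so an early count flatters whichever enzyme loses them most slowly.

1. Estimate editing coverage from the fraction of designed synonymous controls detected in the pellets. An edit that was never made will look lethal.
2. Revive each library, expand it overnight and sample it as generation zero.
3. Split it into three cultures and keep them growing exponentially, at OD600 of 0.5 or less. Transfer roughly 1,000 edited cells per variant. That means four million edited cells, or forty million in total if a tenth are edited.
4. Sum log2(final OD/starting OD) across passages, and sample at 5, 10 and 15 generations.
5. At comparable depth per variant, plot each gene's fraction of edits with fewer than about ten reads against generations. Count only reads carrying both the substitution and its silent edits.
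6. Choose one endpoint at which all three curves have largely flattened. This is the decisive step. Fifteen generations is a starting guess from limited bacterial evidence, so continue if any yeast curve is still rising.
7. Divide the substitutions present at that endpoint by the number designed, and report the drop from the pellet estimate.

Longer growth also removes viable but slow variants. For those with at least five starting reads, regress log frequency on generations with inverse Poisson variance weights, then subtract the modal slope. Flag strongly negative survivors as impaired or still disappearing.

Finally, confirm that catalytic substitutions are depleted and that independently built libraries agree. Rebuild any surprising survivor individually before calling it functional.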